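It is tempting to credit peroxide with all the antibacterial activity that honey loses when catalase, a peroxide-destroying enzyme, is added. But catalase can also blunt methylglyoxal, another antibacterial component, by an uncertain mechanism. Peroxide's share is then inflated.

The error can run the other way. Fucoidan blocks receptors that take coated nanoparticles into macrophages, yet saturating doses without serum can raise bare-particle uptake, for unexplained reasons. The receptors' share can then look too small. Both measurements bundle two effects under one name.

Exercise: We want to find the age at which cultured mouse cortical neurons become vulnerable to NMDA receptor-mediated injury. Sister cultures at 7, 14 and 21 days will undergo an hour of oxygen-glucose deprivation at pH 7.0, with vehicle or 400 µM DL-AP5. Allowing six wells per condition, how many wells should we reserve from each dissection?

Solution: Thirty-six would do only if each treated-versus-untreated difference reflected one process. Any other drug-sensitive cause of death enters that difference too. AP5 corresponds to catalase or fucoidan, and NMDA receptors to their intended targets. The bystander is ASIC1a, an acid-activated channel. Since it is stimulated, fucoidan is the closer match. Protection could be hidden, and the onset of vulnerability dated too late.

The direct stimulation comes from L-AP5, which, like glutamate, potentiates ASIC1a under mild acidosis. Replace the racemate with 50 µM D-AP5. An indirect route may remain, because blockers with no action on the channel can still raise extracellular glutamate during deprivation and increase ASIC-dependent death.

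Each age therefore needs four conditions: vehicle, D-AP5, the ASIC1a inhibitor psalmotoxin-1 at 100 ng/mL, and both drugs. Reserve 72 wells, plus uninjured controls. At any age where D-AP5 protects only alongside psalmotoxin-1, suspect a concealed NMDA receptor contribution.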